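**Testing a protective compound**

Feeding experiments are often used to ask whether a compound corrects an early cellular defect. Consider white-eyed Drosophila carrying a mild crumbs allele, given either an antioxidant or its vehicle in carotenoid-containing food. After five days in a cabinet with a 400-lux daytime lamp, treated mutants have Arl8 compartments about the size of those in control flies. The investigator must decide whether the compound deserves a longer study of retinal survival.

First establish the defect in vehicle-fed mutants, using 12-hour days of 2,100–2,500 lux at the vials and fully dark nights. Enlargement depends on light, so at 400 lux an ineffective compound could appear to restore compartments that were never abnormal. Constant illumination is no shortcut, as it causes clustering in controls.

House both genotypes, with and without compound, under the bright cycle for five days at 25°C. Dissect them in parallel about six hours into the day. Before judging treatment, require orderly Arl8 rows in vehicle-fed controls, intact rhabdomeres by phalloidin, and larger, brighter spots in vehicle-fed mutants. Then divide size and intensity by the vehicle-fed control means and compare treated with untreated mutants, using retinas as replicates. A reduction supports further work, although it proves neither restored degradation nor later protection.

These conditions preserve this mutant's retina for ten days, but they derive from one laboratory, and the dimmest effective setting is unknown. Calibrate local lamps against the control rows. Other mutants require separate pilots, because some degenerate under gentler cycles.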